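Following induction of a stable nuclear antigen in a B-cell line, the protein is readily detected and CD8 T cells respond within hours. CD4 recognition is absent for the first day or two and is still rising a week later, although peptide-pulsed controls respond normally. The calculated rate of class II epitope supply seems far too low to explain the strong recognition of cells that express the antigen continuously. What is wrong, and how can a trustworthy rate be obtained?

Most likely the assay is fine, but you calculated the rate before steady state. CD8 epitopes can come largely from newly made protein, so they track synthesis. Class II epitopes probably come from slow turnover of the accumulated protein, often through autophagy. That pool takes days to build, so early measurements underestimate supply.

Instead, acid-strip cells at steady state. Use the continuous line, or induce until protein and recognition plateau at matching levels, possibly two weeks or more. Class II resists brief washes, so use 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Neutralise, wash and reculture, fixing samples immediately and over several days alongside unstripped cells. Verify epitope loss, survival and presentation of added peptide, then measure initial recovery against a peptide titration for a relative rate.

For an absolute rate, switch steady-state cells to SILAC medium and follow replacement of the class II-bound epitope by targeted mass spectrometry. Supply equals complexes per cell multiplied by their loss rate, including dilution by division. Model precursor labelling too, because old protein keeps supplying unlabelled peptide.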